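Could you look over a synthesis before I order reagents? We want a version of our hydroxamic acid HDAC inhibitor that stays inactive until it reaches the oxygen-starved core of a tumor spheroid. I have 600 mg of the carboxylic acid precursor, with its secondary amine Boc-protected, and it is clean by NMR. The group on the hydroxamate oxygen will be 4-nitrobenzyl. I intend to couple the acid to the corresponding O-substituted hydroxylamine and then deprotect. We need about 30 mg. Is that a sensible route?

Yes, go ahead with the coupling. I would change the route if your mask were 1-methyl-2-nitroimidazol-5-ylmethyl. That hydroxylamine is unstable, so one makes the protected hydroxamic acid first and alkylates it with the chloromethyl nitroimidazole. Yours is 4-nitrobenzyl, whose hydroxylamine is sold as a storable hydrochloride and couples well. Coupling also guarantees attachment through oxygen.

Try 50 mg of your acid in dry THF. Reasonable starting amounts are 1.1 equivalents of PyBOP, 3 of triethylamine and 1.2 of O-(4-nitrobenzyl)hydroxylamine hydrochloride. Stir at room temperature until LC-MS shows that the acid is consumed, then work up and purify on silica. Expect roughly 60–90%, and commit more material once the pilot looks good.

Remove the Boc group with trifluoroacetic acid and triisopropylsilane in dichloromethane for about an hour, and purify by reversed-phase HPLC. The product should be 135 Da heavier than the parent inhibitor. Before dosing spheroids, check for free inhibitor by HPLC, since even traces will act in oxygenated cells and make the selectivity look worse than it is.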